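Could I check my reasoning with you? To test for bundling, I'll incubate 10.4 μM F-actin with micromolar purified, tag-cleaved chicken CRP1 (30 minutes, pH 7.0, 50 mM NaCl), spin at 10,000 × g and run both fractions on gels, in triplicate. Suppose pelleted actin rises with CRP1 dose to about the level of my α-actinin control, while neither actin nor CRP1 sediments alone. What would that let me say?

At 10,000 × g, individual actin filaments mostly stay in the supernatant, while filaments joined into large assemblies come down. So a shift of actin into the pellet means something is linking filaments together. Merely coating them with a small protein wouldn't be enough.

The alternative I'd consider is that CRP1 precipitates and drags actin down with it. But CRP1 alone stays soluble under these conditions, so there's no sign of aggregates to do the trapping. Actin alone stays up too, which rules out the buffer or the actin preparation causing the pellet. Cleaving the tag removes the possibility of a dimerizing tag bridging filaments, and pH 7.0 with 50 mM NaCl is an ordinary condition for this assay. The dose dependence and the α-actinin control both fit real cross-linking, and I'd expect your gels to show CRP1 moving into the pellet with the actin.

The spin doesn't reveal the geometry of those assemblies, so describing them as parallel bundles rather than a meshwork would take fluorescence or electron microscopy.

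Your reasoning holds. You could say that purified CRP1 directly cross-links F-actin in vitro in a dose-dependent way, without needing α-actinin or another partner. That is a positive result in the standard bundling assay, with about as much actin pelleted as by α-actinin at the concentrations tested.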